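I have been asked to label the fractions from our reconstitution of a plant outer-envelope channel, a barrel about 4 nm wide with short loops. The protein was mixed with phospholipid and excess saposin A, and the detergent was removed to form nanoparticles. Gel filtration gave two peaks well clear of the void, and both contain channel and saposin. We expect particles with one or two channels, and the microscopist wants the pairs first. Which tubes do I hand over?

A quick call from elution order could swap the labels if these barrels were crowded inside a circularized belt. There the perimeter is capped, so a second copy pushes out lipid and can make the disc smaller and later to elute. But our scaffold is saposin A, whose separate molecules assemble in whatever number the contents need. A second barrel can simply enlarge the particle. I will read the trace in the ordinary way, hand over the earlier peak as the likely pairs, and save the later one as the likely singles.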